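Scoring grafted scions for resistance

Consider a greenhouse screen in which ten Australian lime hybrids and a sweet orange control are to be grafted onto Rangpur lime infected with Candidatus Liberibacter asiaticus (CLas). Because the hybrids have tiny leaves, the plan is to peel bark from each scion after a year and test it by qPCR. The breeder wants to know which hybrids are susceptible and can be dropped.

Most people would first drop every scion with positive bark. However, several Oceanian citrus genotypes grown this way have positive stems, some even at the tip, while their leaves and regrowth stay negative and their budwood does not transmit.

Test leaf midribs for 24 months. Graft apical budwood onto healthy sweet orange, and test the recipients' leaves at 12 and 24 months. Finally, cut the scion to 5 cm above the union and test new leaves after 30 days. Keep each hybrid with a stem-only signal, and classify it on these three results against the sweet orange control.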